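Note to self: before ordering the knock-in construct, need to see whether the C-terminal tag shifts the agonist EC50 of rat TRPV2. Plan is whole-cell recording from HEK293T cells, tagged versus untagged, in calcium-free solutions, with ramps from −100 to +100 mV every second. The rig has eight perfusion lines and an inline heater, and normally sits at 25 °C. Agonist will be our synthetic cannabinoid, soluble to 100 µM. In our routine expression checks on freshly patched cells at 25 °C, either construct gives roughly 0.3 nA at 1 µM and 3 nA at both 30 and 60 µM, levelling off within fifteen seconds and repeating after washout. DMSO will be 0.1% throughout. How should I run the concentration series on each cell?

The current at 1 µM is about a tenth of maximum, and 30 and 60 µM give the same response, so the curve saturates below the solubility limit. That suggests an EC50 of roughly 3 to 5 µM. Eight lines allow vehicle and seven concentrations, enough for a whole curve on each cell.

A cumulative series works only if earlier applications leave later responses unchanged. TRPV2 can sensitise with repeated stimulation, particularly heat, which could make a change in sensitisation look like a change in potency. Here, however, responses repeat after washout, including at 1 µM, where increased sensitivity should be obvious. Calcium-free solutions should also limit desensitisation. I see no reason to randomise the order or use one cell per concentration, and warming would abandon the conditions under which the responses are known to repeat.

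A lipophilic agonist might equilibrate slowly or linger in the membrane, but plateaus within fifteen seconds and successful washout argue against either being serious. DMSO is constant, and normalising within cells handles variable expression.

Voltage error deserves more attention. A 3 nA current through 5 MΩ loses 15 mV, compressing the top of the curve. Similar currents should give both constructs similar errors, and routine compensation should make the remainder small.

I would run one ascending cumulative series per cell at 25 °C, using vehicle followed by 0.3, 1, 2, 4, 10, 30 and 60 µM, then washout. Each step would last about thirty seconds, with the last five plateau ramps averaged at +60 mV and the vehicle current subtracted. I would fit each cell separately and compare log EC50 values between constructs, reporting the shift with its confidence interval. My two precautions are to keep series resistance below about 5 MΩ with 70 to 80% compensation, and to interleave constructs on each recording day. I am fairly confident that this ordinary design will give a fair comparison.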